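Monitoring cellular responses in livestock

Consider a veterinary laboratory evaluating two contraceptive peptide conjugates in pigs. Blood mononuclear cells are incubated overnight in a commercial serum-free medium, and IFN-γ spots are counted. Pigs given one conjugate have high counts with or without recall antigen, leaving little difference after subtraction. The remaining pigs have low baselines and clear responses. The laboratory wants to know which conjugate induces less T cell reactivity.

Subtraction alone may give the wrong ranking. A medium sold as serum-free can still contain proteins, and one conjugate may prime cells that respond to an ingredient. Only its recipients would then show high baselines. If the same cells also recognize the recall antigen, subtraction removes part of the true response.

The test is to change the medium while keeping the cells the same. Divide samples from every group between the commercial product and RPMI supplemented only with 2 mM glutamine, 0.1 mM nonessential amino acids, and standard pyruvate and penicillin-streptomycin. Prepare cells and antigens in their assigned medium, and incubate no-antigen, irrelevant-antigen and matching-antigen wells for at most 24 hours. Thawed samples must be rerun in both media.

When background disappears only in RPMI and the specific response survives, rank the conjugates using RPMI results. Background in both media is compatible with activation in the animal, but does not establish it.

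This approach rests on limited experience with mouse splenocytes. Verify viability and mitogen responses before trusting protein-free medium with pig blood cells, since dying cells also give clean wells.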